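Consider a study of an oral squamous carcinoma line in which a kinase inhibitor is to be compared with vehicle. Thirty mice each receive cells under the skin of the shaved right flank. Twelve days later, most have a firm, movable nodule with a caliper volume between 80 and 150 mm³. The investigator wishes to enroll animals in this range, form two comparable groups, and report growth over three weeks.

Whether calipers can supply a baseline depends on what lies between their jaws. A small tumor in the cheek is embedded in muscle, and a reading near 100 mm³ there may represent almost no tumor. Such studies need imaged baselines, or allocation on a fixed day without fold-change. These nodules, however, lie under flank skin, where their edges can be felt and measured with little other tissue included. Ordinary caliper enrollment is appropriate, and it proceeds as follows.

1. Record the eligibility range, primary outcome and humane endpoints before assigning any animal.
2. Measure the longest diameter and the width perpendicular to it, touching the nodule without compressing it.
3. Calculate volume as length × width²/2. A nodule measuring 8 by 5 mm has an estimated volume of 100 mm³.
4. Enroll the mice between 80 and 150 mm³, and document the reason for each exclusion.
5. Order the enrolled mice by volume. Within each successive pair, assign one at random to the inhibitor and the other to vehicle.
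6. Measure two or three times weekly, preferably with the same operator, who should see neither the assignments nor earlier values. Record body weight and any ulceration at each visit.
7. Plot individual growth curves and compare the groups, for example with a mixed model of log volume that accounts for repeated measurements. Fold-change, calculated as current volume divided by enrollment volume, may be reported alongside absolute size.

The formula remains an approximation, since it assumes that thickness equals width. Note any unusually flat or lobed tumors, and repeat a few readings blind to gauge precision. These are routine precautions, and the study can begin without imaging.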